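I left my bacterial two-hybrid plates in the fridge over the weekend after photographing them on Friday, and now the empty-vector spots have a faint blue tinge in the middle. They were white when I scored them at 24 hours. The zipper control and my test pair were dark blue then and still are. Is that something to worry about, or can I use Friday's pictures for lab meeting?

Friday's pictures are fine to use. Even empty-vector cells make a little beta-galactosidase, and the enzyme keeps slowly cleaving X-gal in the fridge. The blue product accumulates and shows first in the middle of the spot, so a faint tinge after a weekend is normal.

Your result is the comparison at 24 hours, when the negatives were white and both the zipper and your test pair were dark blue. Put the incubation time and temperature on the slide, and show the controls from the same plate.

For future runs, keep photographing at a fixed time before refrigerating. If you want numbers for a paper, run liquid beta-galactosidase assays on three or more independent colonies per pair.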